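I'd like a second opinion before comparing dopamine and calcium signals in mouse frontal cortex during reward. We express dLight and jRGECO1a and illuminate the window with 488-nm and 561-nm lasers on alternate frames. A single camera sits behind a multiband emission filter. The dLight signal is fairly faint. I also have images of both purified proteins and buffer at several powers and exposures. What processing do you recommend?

The usual approach treats the red frames as clean and subtracts a fraction of them from the green frames, which goes wrong if the yellow source also excites the green sensor. That can happen with phosphor-converted 565-nm LEDs, whose emission near 425 nm can pass an excitation bandpass. Your source is a 561-nm laser, which has no such peak. You need no extra longpass and can proceed normally.

Blue light still excites jRGECO1a, which matters when dLight is faint. Subtract the buffer blank from your red-protein images. Choose those whose ratio of 488-nm to 561-nm energy matches the experiment, with energy defined as power × exposure. The slope of F488 against F561 is C.

Compute F488 − C × F561 on the intensities, and then calculate ΔF/F. The subtraction adds noise and ignores hemoglobin absorption, so leave it out if contamination proves small. Finally, inspect the cross-correlation for several nearby values of C. A negative dip at zero lag warns of overcorrection, while remaining positive correlation may be real.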